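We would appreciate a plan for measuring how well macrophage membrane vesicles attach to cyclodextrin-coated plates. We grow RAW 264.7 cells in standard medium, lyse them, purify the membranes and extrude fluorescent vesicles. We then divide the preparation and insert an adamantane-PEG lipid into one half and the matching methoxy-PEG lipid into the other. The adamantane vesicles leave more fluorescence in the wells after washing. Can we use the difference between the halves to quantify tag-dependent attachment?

Your adamantane goes in after the cells have been lysed, and both halves come from one membrane preparation. That makes your proposed comparison appropriate.

The concern with this tag arises in living macrophages. Growing RAW 264.7 cells with 400 µM Ac4ManNAda for 48 hours increases CD11b and gives roughly lipopolysaccharide-like CD86 and F-actin levels without any cyclodextrin. Such experiments need free-tag and sugar controls to distinguish activation from recognition. Your vesicles cannot mount that response, and their parent cells never encountered adamantane, so you can run an ordinary binding assay.

1. Remove unincorporated lipid from both halves in the same way. Leftover adamantane lipid would compete for sites on the plate.

2. Check vesicle size and match the input concentrations. Measure input fluorescence too, so that unequal recovery or aggregation does not look like better attachment.

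3. Add a dilution series of each half to coated wells, keeping incubation time, temperature and washing identical. Include buffer-only wells for background, and stay within the reader's linear range.

4. Calculate the retained fraction as background-corrected fluorescence after washing divided by background-corrected input fluorescence. At each concentration, subtract the methoxy fraction from the adamantane fraction. This is your tag-dependent attachment and your main result.

5. Confirm specificity in the usual way, using uncoated wells and coated wells preblocked with amantadine. The adamantane advantage should largely disappear in both, although some may survive blocking because the competitor binds reversibly.

6. Repeat with independent membrane preparations, splitting each one before lipid insertion. Report the mean paired difference and its uncertainty, counting preparations as your replicates.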